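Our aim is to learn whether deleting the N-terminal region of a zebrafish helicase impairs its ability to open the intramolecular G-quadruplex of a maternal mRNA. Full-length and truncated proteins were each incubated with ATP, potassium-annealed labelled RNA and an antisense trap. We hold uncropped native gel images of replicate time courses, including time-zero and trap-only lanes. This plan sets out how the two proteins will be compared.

The obvious comparison is how fast each protein generates duplex. However, the annealed RNA may include intermolecular quadruplexes that give the same product, so the proteins could differ in duplex yield without either opening the intramolecular fold.

We will therefore locate the intramolecular (M), duplex (D) and intermolecular (H) bands using protein-free RNA, a duplex standard and a lithium-annealed sample, in which H should fade. Each band will be divided by the total RNA signal in its lane, and all fractions will be plotted over time.

The proteins will be compared on U(t) = 1 − m(t)/m(0), where m is the intramolecular fraction. Activity requires a reproducible drop in m beyond that with trap alone. Declining fractions will be fitted to c + A·exp(−kt), with apparent rates and starting abundances reported.

If m is constant for both proteins, we will report no detectable intramolecular unfolding and test them on a two-tetrad RNA. Little is known about which helicases behave this way. Only if H is negligible throughout will D/(D + M) suffice.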